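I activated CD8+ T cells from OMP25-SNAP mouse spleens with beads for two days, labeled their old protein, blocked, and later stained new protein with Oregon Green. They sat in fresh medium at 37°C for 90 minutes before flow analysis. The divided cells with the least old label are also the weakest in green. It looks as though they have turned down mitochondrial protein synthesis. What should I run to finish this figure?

First find out whether those cells were bright 90 minutes earlier. Almost all activated CD8+ cells take the new label, and those with little old label lose it fastest through autophagy.

Repeat the stain, give three prompt cold washes and measure directly from ice, confirming signal above tag-negative and freshly blocked backgrounds. Base your synthesis panel on that reading. Then follow warm aliquots at 30, 60 and 120 minutes, with vehicle or 20 nM bafilomycin A present from the end of labeling. If the gap opens during incubation and bafilomycin narrows it, report faster clearance.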